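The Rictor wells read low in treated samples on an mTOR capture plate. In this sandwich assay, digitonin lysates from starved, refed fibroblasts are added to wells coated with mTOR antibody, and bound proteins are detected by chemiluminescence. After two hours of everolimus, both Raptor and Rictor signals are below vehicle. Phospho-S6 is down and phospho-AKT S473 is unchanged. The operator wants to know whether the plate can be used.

Do not reject the plate for this pattern. Brief everolimus can reduce recovery of both partners while sparing phospho-AKT. The wells measure associations that withstand extraction and washing, whereas phosphorylation reflects kinases, phosphatases and feedback. Selectivity in signaling therefore does not promise steady Rictor wells.

1. Remove any acceptance rule or normalization that assumes constant Rictor. This correction matters most.

2. Subtract blanks and measure captured mTOR in parallel wells. For each partner, calculate (partner / captured mTOR) with drug, divided by the same ratio with vehicle.

3. Verify the timing. A workable schedule is twelve hours of starvation, with 40 nM everolimus during the final hour and throughout one hour of refeeding. AKT phosphorylation peaks within minutes, but complexes can take an hour to change.

4. Run starved cells beside both refed groups. Feeding alone can raise the Rictor signal by roughly a third. A treated value near the starved level is consistent with a blocked increase, while one below it suggests loss of existing association.

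5. Take phospho-S6 and phospho-AKT readings from the very lysates loaded on the plate.

6. Estimate the decrease from about four or more matched biological replicates. Duplicate wells do not count as separate replicates.

7. Precipitate mTOR and run a denaturing blot. Native detection can mistake a hidden epitope for a missing partner, and the blot helps exclude this.

8. Add an ATP-competitive comparator, such as sapanisertib, at the lowest dose that suppresses substrate phosphorylation. It can lower phospho-AKT while leaving recovery intact, which would argue that kinase inhibition alone does not explain the loss.

Record a confirmed decrease as reduced recoverable mTOR-Rictor association. It does not establish lost mTORC2 signaling or separation in living cells. The mechanism is unresolved and the detailed evidence covers one cell line and detergent, so repeat these checks when cells, buffer or feeding conditions change.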